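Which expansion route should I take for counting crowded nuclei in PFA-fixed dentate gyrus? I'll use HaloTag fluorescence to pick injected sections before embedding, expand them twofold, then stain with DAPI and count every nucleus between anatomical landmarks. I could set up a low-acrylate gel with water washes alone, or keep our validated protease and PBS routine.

Best answer: Small differences in expansion factor needn't trouble you, since your counting boundaries expand with the tissue. What catches the eye is digestion of a labelled sample, because breaking up a carrier can let its label escape. Someone measuring HaloTag intensity could get falsely low values. They should try light anchoring, a high-acrylamide, low-acrylate gel and three 1-hour water washes without softening, checking one section because labs report mixed results.

Your HaloTag dye, though, has finished its work before the gel is cast. You may well lose some, but the count comes from DAPI applied afterwards, and would be the same if you lost it all. Keep your established protease and PBS routine.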